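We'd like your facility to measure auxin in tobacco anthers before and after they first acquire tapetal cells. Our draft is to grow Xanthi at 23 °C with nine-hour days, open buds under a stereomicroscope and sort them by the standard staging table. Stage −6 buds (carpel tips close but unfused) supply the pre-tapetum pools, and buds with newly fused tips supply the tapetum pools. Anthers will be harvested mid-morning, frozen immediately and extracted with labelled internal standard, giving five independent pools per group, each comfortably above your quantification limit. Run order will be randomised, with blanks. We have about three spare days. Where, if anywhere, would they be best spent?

Five independent pools, labelled internal standard and randomised runs cover the main analytical concerns. Signal is comfortably above the limit, so more material would add little, while a fixed harvest time and immediate freezing limit daily variation and changes after excision.

What makes the first group pre-tapetum, though? The buds are sorted by their carpels, while the event of interest happens inside the anthers. The table links those organs for the cultivar and conditions used to compile it. Xanthi at 23 °C in nine-hour days need not keep exactly the same alignment.

Would a small offset matter? Your groups are close neighbours, so it could put both on the same side of the transition. Buds with unfused tips might already contain a young tapetum, or newly fused ones might still lack it. A stereomicroscope cannot show that internal layer, and extraction destroys the evidence. You could obtain a precise auxin difference that says nothing about acquiring a tapetum, and replication would simply repeat the misclassification. This is only a risk, but it affects the meaning of the whole comparison.

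I would spend the three days sectioning anthers from your own plants before collecting the pools. Take about six buds per class from several plants, along with a few slightly younger and older ones, recording carpel appearance and anther length. Rapid resin embedding and toluidine blue staining of transverse sections should fit the time and let you count wall layers and identify a distinct tapetum around the sporogenous tissue.

If the layer is consistently absent at stage −6 and present at fusion, harvest as drafted. If it appears earlier or later, move the groups to bracket that point. If either carpel class is mixed, sort instead by the anther lengths that separate the two states in your sections, leaving out the overlap.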